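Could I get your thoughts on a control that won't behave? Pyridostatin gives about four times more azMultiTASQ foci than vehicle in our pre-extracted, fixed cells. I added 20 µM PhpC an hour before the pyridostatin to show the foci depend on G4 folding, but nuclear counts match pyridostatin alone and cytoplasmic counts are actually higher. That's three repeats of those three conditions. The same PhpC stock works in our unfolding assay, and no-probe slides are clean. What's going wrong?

Most likely PhpC is raising your baseline, and you need a PhpC-only condition to see it. Although it destabilizes G4s, PhpC alone can increase azMultiTASQ foci in pre-extracted, fixed cells, slightly in nuclei and severalfold in the cytoplasm. That could hide a reduced pyridostatin response. The cause is unclear, and it may not happen in every cell line.

I'd next run vehicle and pyridostatin at your current dose, a third and a tenth of it, each with and without 20 µM PhpC, scoring the compartments separately. Within each repeat, compare pyridostatin's rise over PhpC alone with its rise over vehicle.

- If the rise is smaller with PhpC, that supports G4 dependence, even if total counts are higher. Check foci added as well as fold change, since a higher baseline shrinks ratios by itself, and make sure crowded foci aren't merging.
- If the rise shrinks only at lower pyridostatin doses, PhpC was being overwhelmed. Use the lowest dose giving a clear rise, and keep PhpC present throughout.
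- If PhpC alone gives too many foci to count, try 5 to 10 µM or a shorter exposure.
- If the extra foci need both compounds, suspect stress granules, which concentrate RNA and may survive pre-extraction. Co-stain for G3BP1, check viability and reduce the doses if they overlap.

Should the rise never shrink, drop PhpC as your specificity control, since its failure doesn't mean the foci aren't G4s. Instead, compete the probe on fixed cells with excess PhenDC3, and confirm the pyridostatin response with BG4 antibody. Fix spare coverslips for RNase treatment in the same run, so you can also tell whether the cytoplasmic signal is RNA.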